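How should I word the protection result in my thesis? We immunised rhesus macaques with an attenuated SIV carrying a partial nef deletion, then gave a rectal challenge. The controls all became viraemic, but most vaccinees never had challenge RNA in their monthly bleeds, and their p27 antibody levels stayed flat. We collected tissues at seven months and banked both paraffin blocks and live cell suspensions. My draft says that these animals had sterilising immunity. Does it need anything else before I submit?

Your results show protection from detectable viraemia. An animal can be infected, control the virus and end up with negative PCRs and flat titres. To look for that history, use the part of Nef missing from your vaccine as a marker of the challenge virus.

1. Complete vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA, saving viable cells. Keep your before-and-after p27 comparison as corroboration.

2. Choose Nef 15-mers overlapping by 11 residues. Because your deletion is partial, it is essential to exclude any fragment the vaccine can still make. If the vaccine expresses the tested epitopes or has repaired its deletion, the test does not apply.

3. Incubate mesenteric lymph node cells with the peptides at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

4. For each cytokine combination, take the stimulated percentage minus the medium-only percentage. Begin with a threshold of 0.01%, and increase it for low event counts or if negative controls cross it. Vaccinated, unchallenged animals are the best controls, backed up by pre-challenge cells.

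5. Stain fixed spleen with an antibody that sees only wild-type Nef. Have it read blind alongside uninfected, vaccine-only and challenge-only sections. The signal may be diffuse, with few foci. Do the T cell work whatever the slides show, as memory may remain after the protein has gone.

6. Report the outcomes separately. Confirmed challenge viraemia is overt superinfection. Reproducible Nef-specific T cells, staining or trace challenge nucleic acid without viraemia is probable controlled or cleared infection, more convincingly so when assays agree. Reserve "no evidence of infection" for valid negatives in every challenge-specific assay with no antibody boost. An otherwise negative animal with missing or borderline data is indeterminate.

This approach has little validation, so your controls matter. Don't claim continuing replication from the traces, and drop "sterilising" even for the wholly negative animals.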